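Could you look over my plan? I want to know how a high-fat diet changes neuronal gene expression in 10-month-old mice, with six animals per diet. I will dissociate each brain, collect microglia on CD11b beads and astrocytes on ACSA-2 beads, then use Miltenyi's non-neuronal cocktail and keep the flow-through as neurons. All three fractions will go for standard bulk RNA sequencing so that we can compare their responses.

Take one spare, age-matched brain through everything first. Labs get different results with this cocktail, from at least 90% neurons to fractions rich in endothelium or oligodendrocytes. Uneven carryover could pass for a diet effect.

Run RT-qPCR on flow-through and unsorted suspension. Relative to Map2, you want sharp drops in Cldn5 and Pecam1 (endothelium), Olig2 (oligodendrocytes), Kcnj8 (pericytes), and Aif1 and Gfap (other glia). If everything drops, keep your separation. If Olig2 persists, deplete with anti-O4 MicroBeads before the cocktail.

For persistent endothelium, try CD31 MicroBeads, whose benefit is of uncertain size:

1. After astrocyte removal, resuspend in 80 µL ice-cold DPBS containing calcium, magnesium and 0.5% BSA.
2. Add 20 µL cocktail for 5 minutes at 2–8°C.
3. Add 20 µL anti-biotin and 10 µL CD31 MicroBeads for 12 minutes at 2–8°C.
4. Bring to 500 µL, load a rinsed LS column in the magnet, and collect the flow-through plus two 1 mL washes.

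Recheck markers, count cells and measure RNA, since a brain this old can yield only about 24,000 cells. Below about 100 ng, switch all three fractions to one low-input method, such as MACE-seq.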